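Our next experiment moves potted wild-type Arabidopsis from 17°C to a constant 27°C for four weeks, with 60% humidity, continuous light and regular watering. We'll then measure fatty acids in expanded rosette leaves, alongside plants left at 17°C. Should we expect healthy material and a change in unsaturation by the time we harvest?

Sampling before acclimation is the common concern, but four weeks is ample for changes that take about nine days.

Warming without adding humidity also makes air more drying, which can confuse water shortage with heat injury. That probably explains why potted Arabidopsis stalls during weeks above about 32°C unless humidity is at least 80%, although humid plants can grow at 36°C.

The trouble requires that hotter range, however, and you stop at 27°C. Your vapor pressure deficit will be about 1.4 kPa, well short of the 2.4 kPa at 36°C, and Arabidopsis routinely grows in such conditions. Expect growing rosettes with less 18:3 and 16:3, and a lower double bond index than the controls. Keep your 60% setting, water normally, and harvest as planned.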